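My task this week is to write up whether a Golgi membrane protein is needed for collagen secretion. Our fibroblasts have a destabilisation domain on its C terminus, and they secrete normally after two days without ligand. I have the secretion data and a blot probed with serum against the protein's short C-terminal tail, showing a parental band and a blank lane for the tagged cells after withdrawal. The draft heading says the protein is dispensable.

That heading holds only if the protein actually went away, and I have no lane showing that this serum recognises the tagged form. A serum against a short tail may rely on the free end of the chain, so fusion can abolish binding even in SDS. An undetected fusion with an ineffective degron would explain both the blank lane and the normal secretion. I cannot say how likely that is, as the evidence is sparse, but it is easy to check.

I will blot parental and tagged cells with and without ligand, probing replicates with the serum and an antibody against the luminal domain. Before interpreting any loss, I need a band at native plus tag mass in tagged cells on ligand. With whichever antibody shows it, I will compute 1 − (withdrawn / maintained) from linear, loading-normalised signals, and dilute the maintained lysate to find my detection floor. I will also look for untagged protein and cleaved luminal fragments, since either might sustain secretion.

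If the fusion persists or cannot be detected, we have not tested dispensability. If it falls, I can write that secretion tolerates that measured degree of depletion.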